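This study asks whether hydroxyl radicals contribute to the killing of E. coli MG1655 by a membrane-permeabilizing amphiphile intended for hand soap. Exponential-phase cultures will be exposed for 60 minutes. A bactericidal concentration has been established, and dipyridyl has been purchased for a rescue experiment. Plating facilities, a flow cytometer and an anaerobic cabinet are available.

We will treat absent rescue as inconclusive unless dipyridyl demonstrably lowers the radical signal during amphiphile exposure. A benign chelator-only result is insufficient, since the combination can intensify radical signal, DNA breakage and killing. Published experience is mixed, so the design tests for this interaction.

Four independent cultures will each receive solvent or amphiphile with 0, 250 and 500 µM dipyridyl. We will record colony-forming units (CFU) and hydroxyphenyl fluorescein (HPF) fluorescence throughout, with matched no-dye samples. Log reduction will be log10(solvent CFU / amphiphile CFU) within each chelator dose.

The following rules will apply:

- Lower HPF with less killing will support a possible contribution.
- Baseline HPF with continued killing will indicate that radicals are probably not required.
- Sustained or higher HPF will leave their role unresolved.
- Greater killing will be reported as a chelator interaction.

Even if rescue occurs, we will compare both readouts aerobically and anaerobically without dipyridyl. We will use anaerobic starters and purged medium, and confirm that an obligate aerobe cannot grow. Undiminished killing will exclude a requirement for reactive oxygen, while allowing a contribution in air.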